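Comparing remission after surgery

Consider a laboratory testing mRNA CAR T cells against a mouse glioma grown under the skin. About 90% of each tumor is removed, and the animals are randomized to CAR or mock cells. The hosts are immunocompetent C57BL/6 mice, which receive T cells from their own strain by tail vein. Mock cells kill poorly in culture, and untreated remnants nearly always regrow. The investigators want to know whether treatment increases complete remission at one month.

A remission endpoint is useful when the controls leave room for improvement. That room can vanish when unexpanded human T cells are injected directly onto a small xenograft remnant in an immunodeficient mouse. Such cells can clear most tumors without any CAR, possibly through alloreactivity or very high local effector-to-target ratios, and early tumor burden is then the better endpoint.

Here, syngeneic cells enter the circulation of an intact host. There is neither a donor mismatch nor a concentrated deposit of cells in the wound, so the ordinary comparison of remission rates is appropriate.

For 80% power at two-sided 5% significance, each arm requires approximately 7.85 × [p₁(1−p₁) + p₂(1−p₂)]/(p₁−p₂)² animals, where p₁ and p₂ are the anticipated rates. Planning values of 10% and 60% give 11 per arm, which should be raised somewhat to allow for exact testing and losses. Define remission beforehand, score it blind to treatment, and compare the arms with Fisher's exact test. Report the difference in proportions with its confidence interval.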